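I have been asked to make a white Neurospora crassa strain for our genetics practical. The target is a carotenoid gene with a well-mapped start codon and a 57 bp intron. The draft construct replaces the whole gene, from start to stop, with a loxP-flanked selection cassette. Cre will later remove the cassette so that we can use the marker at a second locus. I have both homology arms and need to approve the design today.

The arms lie outside the coding region, so the entire gene goes, intron included. This is a permanent deletion, and Cre only recovers the marker.

When would I worry about the leftover loxP? I would if excision had to bring the colour back. A scar in a short fungal intron can impair the gene even with its splice signals preserved, so I would then insert about 7 bp upstream of the start codon. That preference rests on little evidence, and labs disagree, so I would test it by growing excisants beside the wild type.

Here there is no expression to restore, and I can approve the ordinary replacement. I will check that the loxP sites point the same way, transform, purify a homokaryon and verify both junctions and loss of the coding sequence. Then I will apply Cre and confirm marker loss by flanking PCR and drug sensitivity. The strain should be white both before and after excision, so colour cannot tell me whether Cre worked. Once the genotype is confirmed, I can move to the second locus.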